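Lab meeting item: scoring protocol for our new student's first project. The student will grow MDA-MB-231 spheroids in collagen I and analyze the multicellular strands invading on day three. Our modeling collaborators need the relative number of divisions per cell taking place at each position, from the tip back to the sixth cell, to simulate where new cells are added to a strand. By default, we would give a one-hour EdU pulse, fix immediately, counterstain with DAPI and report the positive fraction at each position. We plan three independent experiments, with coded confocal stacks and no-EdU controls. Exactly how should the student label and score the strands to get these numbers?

Let's write down what the modelers need: divisions occurring at a position, divided by the time cells spend there. A one-hour EdU pulse gives us the fraction of cells at that position in S phase. These agree in relative terms only if S phase lasts equally long everywhere and cells go on to divide where we labeled them.

The second assumption is the weak one. A labeled cell must finish S phase and pass through G2, which takes several hours and can take more than ten. Meanwhile, MDA-MB-231 cells move within strands, leaders are replaced by followers, and divisions ahead of a cell change its rank. A cell could replicate at position three and divide at the tip. If moving into the lead depends on cell-cycle stage, we get a systematic bias, though results on such a dependence differ between labs. Coded stacks and no-EdU controls protect the scoring, but cannot correct this, and a chase would only show where daughters ended up.

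Could we stain for phospho-histone H3? That places mitosis correctly, but mitotic cells are rare, and confinement can prolong mitosis, so a position with slow divisions would look like one with frequent divisions. Live imaging counts the events directly. Its main cost is phototoxicity, which should be manageable with a red nuclear label and gentle illumination.

The EdU default therefore risks putting new cells in the wrong place, and we should replace it with time-lapse imaging. The student should use cells stably expressing H2B-mCherry and collect confocal stacks with transmitted light every ten minutes for about 24 hours spanning day three. In coded movies, they rank nuclei from the tip in every frame and assign each division to the mother's rank in the last frame before anaphase. For each of positions one to six, they divide the division count by the cell-hours observed there, then normalize to the pooled rate, keeping the three experiments separate for uncertainty. We should aim for about 50 divisions per position overall, giving roughly 14% counting error, and check that imaged strands advance as far as unimaged ones.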